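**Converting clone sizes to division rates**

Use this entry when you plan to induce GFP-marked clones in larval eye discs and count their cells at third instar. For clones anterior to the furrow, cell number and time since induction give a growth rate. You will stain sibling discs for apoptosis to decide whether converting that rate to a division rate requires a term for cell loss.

1. **Check cleaved Dcp-1 in normal discs before setting loss to zero.** Cleaved Caspase-3 can miss baseline death even when induced death stains well, and ignoring loss underestimates division. Dcp-1 can expose a band just ahead of the furrow, although the comparison is only visual and some labs get almost no signal.
2. **Compare the antibodies on separate sibling discs,** because both are rabbit. Use Cell Signaling Dcp-1 (Asp216) at 1:200 and Caspase-3 (D175) at 1:500, with induced-death controls to verify staining.
3. **Measure the anterior Dcp-1-positive fraction on maximum projections.** Fix the settings and threshold so that discs are comparable. The threshold should capture visible signal and register death induced there. This fraction is not itself a rate.
4. **Test specificity with optix-GAL4 driving reaper/hid/grim RNAi.** Signal that depends on these genes should nearly vanish relative to the driver alone.
5. **Choose the calculation.** If both stains are blank and the positive controls worked, try TUNEL before dropping loss, since death may have gone undetected. If a band is confirmed, treat clone growth as division minus loss.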